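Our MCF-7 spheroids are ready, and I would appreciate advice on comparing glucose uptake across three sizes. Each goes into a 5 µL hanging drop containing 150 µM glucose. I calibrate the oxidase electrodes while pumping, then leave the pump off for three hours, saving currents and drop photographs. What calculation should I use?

Three hours without pumping in just 5 µL gives peroxide, the molecule your electrodes really detect, time to accumulate and pass for glucose. Add an enzyme-free electrode and run empty drops. If they show little interference, use your calibration.

Otherwise, model peroxide alongside glucose. Measure its clearance, kP, in peroxide-only drops. Correct for evaporation by multiplying background-subtracted current by present over initial volume, then fit a·exp(−kP·t) + c·exp(−kt). Compare sizes using k, the glucose depletion constant, minus the enzyme's contribution. This approach remains poorly validated, so assay the final drops as well.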